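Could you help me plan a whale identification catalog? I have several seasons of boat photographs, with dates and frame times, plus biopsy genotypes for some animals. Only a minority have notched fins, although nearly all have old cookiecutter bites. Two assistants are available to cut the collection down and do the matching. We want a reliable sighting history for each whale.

The usual first move is to reject everything except close, square-on pictures of the whole fin. With your whales, that could split one animal's history among several identities. Old bites are indentations, and they sometimes show best as the whale approaches or heads away. I suggest this plan.

1. Most importantly, have your assistants retain any frame with readable detail, including far-off, angled and finless views. Retain clear pictures of unmarked whales too.
2. Organize by surfacing and animal, then choose the best image per body region, side and angle.
3. Judge scar images solely by focus and contrast. Add angle and fin visibility only in a separate fin grade, which must never eliminate a scar image.
4. Tabulate view, mark type, location and scar count. Both assistants must agree on matches, using at least one conspicuous feature and multiple body marks for plain-finned whales.
5. Verify identities against your genotypes, and check scar persistence on the whales with notched fins.
6. Match one batch with and without angled frames, since their benefit has not been quantified.

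Any later abundance estimate needs its own subset, chosen by uniform quality rules regardless of distinctiveness.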